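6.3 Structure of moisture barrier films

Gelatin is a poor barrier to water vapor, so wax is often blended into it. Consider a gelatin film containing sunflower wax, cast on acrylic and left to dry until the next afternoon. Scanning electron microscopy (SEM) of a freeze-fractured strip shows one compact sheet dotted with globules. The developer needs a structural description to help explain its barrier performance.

The fracture cannot settle this question. It displays hills and hollows, and a waxy zone may join a protein zone with no visible seam. Such a film could carry wax on both faces, including the one against the acrylic.

The deciding test is to make the lipid visible. Prepare the film again with Sudan III dissolved in the wax, and inspect cross-sections under differential interference contrast at roughly 200×. A wax-free section helps distinguish dye bands from edge effects. Then survey several areas of the top and bottom by SEM at 1000–2500×, seeking porous crusts or irregular coatings.

Colored bands together with internal globules indicate a partly stratified film with some dispersed wax. Reserve "dispersed" for a film stained throughout whose surfaces tell the same story. Creaming in the standing emulsion is a useful warning, while contact angle, gloss and permeability offer only indirect support.

How often fractures conceal layers is not well established. Fine droplets, emulsifiers or rapid drying may yield true dispersion, which the same examination will confirm.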